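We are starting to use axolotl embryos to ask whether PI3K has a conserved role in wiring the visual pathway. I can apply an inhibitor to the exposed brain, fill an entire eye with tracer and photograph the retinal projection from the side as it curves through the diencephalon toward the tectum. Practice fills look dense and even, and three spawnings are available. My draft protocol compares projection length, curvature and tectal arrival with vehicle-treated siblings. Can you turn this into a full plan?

Build the experiment around whether the projection narrows after its turn. Disrupted guidance can arrest many fibers at that point while letting others finish the journey. Length, curvature and arrival would then all look healthy, because they are read from the finishers.

1. Stage untreated embryos first. Dose before axons reach the turn, and label when most control axons are at the tectum. Earlier labeling produces a taper simply because fibers are still on their way.
2. Use those pilot animals to define the turn by brain landmarks, specify what counts as the tract's edge and set how far along to look. The method rests on a single Xenopus choice point, where controls give values near 1, so verify that your segment is unbranched and gives repeatable measurements.
3. Split each spawning between drug and vehicle. A couple of dozen brains per group is a reasonable starting point for detecting a halving, subject to your pilot variability.
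4. With treatment concealed, draw a line squarely across the tract at the turn and another across its broadest part farther on. Divide the downstream width by the width at the turn.
5. Apply this to all well-filled brains, whether or not the tectum is labeled. Give zero to tracts that reach the turn and go no farther, and report those falling short separately.
6. Make the sibling comparison of this ratio your primary test. Note wrong turns, strays and loosened bundles independently.
7. Examine the raw widths, since fanning at the turn can mimic a stall and fanning later can hide one. The ratio is not the fraction of fibers passing. Look for tips gathered at the turn, and if they are dispersed, test older animals for slow growth.
8. If the effect holds, electroporate a dominant-negative construct into the brain while sparing the eye. Comparable thinning implicates the surrounding tissue, where you can assay candidate cues such as sema3a and slit1.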